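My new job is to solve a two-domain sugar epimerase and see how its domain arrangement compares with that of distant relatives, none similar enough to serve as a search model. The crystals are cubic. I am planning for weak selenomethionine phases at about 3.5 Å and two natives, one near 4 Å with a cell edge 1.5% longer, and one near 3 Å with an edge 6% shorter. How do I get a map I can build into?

The natural first move is density modification, followed by cross-crystal averaging with the 3 Å native because its statistics are best. That could leave me nothing to build. In at least one two-domain protein in cubic crystals, a sharper partner shrunken by about 6% reportedly gives uninterpretable maps. A 4 Å partner whose edge is 1–2% longer improves the same weak map enough to identify a domain, which density modification alone cannot do. My epimerase may behave differently, but this gives me an order of work.

First I will inspect the 4 Å set. Twice the Rmerge would not put me off, but I want high multiplicity and strong outer-shell I/σ, since the benefit is only known with such data. Its amplitudes must also differ from the selenomethionine set by more than noise and selenium explain, because an isomorphous partner adds little phase information.

Next I will draw one crude molecular mask, assume a starting operator between the two close cells, and average while refining it. I expect to assign domains, though one may fit poorly.

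Since this is a new protein, I will repeat that mask and protocol with the 3 Å partner and with no partner, and keep the best-connected map. If neither partner helps, I will recheck indexing, hand, mask and starting phases before suspecting domain motion.

If the close partner wins, I will cut out each domain's averaged density and use it as a separate molecular-replacement model in the 3 Å crystal. Density can find a badly modelled domain that crude coordinates miss, though only marginally. I will try a top hit with Z around 6 if its rotation and translation put it near the confident solution, and build only if the combined phases make both domains readable.

The comparison with relatives needs the complete 3 Å model, but my first averaging run gets the 4 Å native.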